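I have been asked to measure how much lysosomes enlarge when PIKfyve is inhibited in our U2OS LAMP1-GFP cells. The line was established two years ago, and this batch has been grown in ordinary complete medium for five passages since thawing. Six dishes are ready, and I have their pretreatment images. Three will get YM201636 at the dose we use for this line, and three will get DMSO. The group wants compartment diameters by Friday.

Normally I would swap the old medium straight for drug medium, and the weakness of that is that one aspiration leaves a little of whatever was in the dish. This matters after plasmid or siRNA delivery with a transfection reagent, because YM201636 has been seen to precipitate with those reagents. The cells then get less dissolved inhibitor than intended, while possibly still forming vacuoles. For cultures like that, I would wash at least three times with complete medium first, even a day or more after transfection.

These cells, though, express their marker stably. The line is two years old, and it has seen only growth medium since the thaw. There is no reagent residue to remove, so extra washes have no job to do here.

I will go ahead with a single change. I will dilute the inhibitor into warm, fresh complete medium, match the DMSO concentration for the controls, replace the medium in all six dishes, and note the time. After equal incubations, I will image with the pretreatment settings and compare diameters, summarised by dish.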